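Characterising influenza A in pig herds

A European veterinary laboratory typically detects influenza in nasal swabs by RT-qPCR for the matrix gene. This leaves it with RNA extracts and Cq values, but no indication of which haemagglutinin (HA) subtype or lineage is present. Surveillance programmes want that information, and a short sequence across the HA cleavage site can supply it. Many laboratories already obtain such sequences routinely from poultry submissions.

Design a separate primer pair for every lineage circulating in local pigs, and pool the pairs. Universal primers validated chiefly on birds may yield sequence from only about one swine swab in seven, failing even on strong positives. Adding a matched pool can bring the total to roughly three quarters.

Work from recent alignments of avian-like H1, human-like H1, pandemic H1 and H3. Each pair should span 180–230 bases, with minimal degeneracy and closely fitting 3′ ends. Use 0.2 µM of each primer in a 45-cycle one-step RT-PCR, annealing at 55°C. Gel-purify the product, sequence it and compare it with references. Expect most swabs below Cq 30 to succeed and most weaker ones to fail.

Where a lineage label suffices, begin with lineage-specific multiplex RT-qPCR and sequence whatever it misses.

These yields rest on little evidence, and primer mismatch remains the probable rather than established explanation. Check them with known positives of each lineage, and rebuild the alignments for other regions, hosts or years.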